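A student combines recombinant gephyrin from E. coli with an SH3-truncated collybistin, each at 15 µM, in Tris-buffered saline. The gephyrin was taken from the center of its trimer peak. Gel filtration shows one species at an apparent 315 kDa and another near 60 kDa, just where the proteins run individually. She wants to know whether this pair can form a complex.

A column continually separates partners, so it reveals only complexes that persist during the run. Her trace therefore cannot exclude weak binding.

For simple binding, the occupied fraction is C/(Kd + C), where C is the free partner concentration. Separation lowers C, and weak complexes come apart. Collybistin binds dimerized gephyrin E domains severalfold more tightly than single ones, but trimers suppress that dimerization. Truncating collybistin leaves this likely obstacle in place.

It follows that she should vary gephyrin's state by retaining the higher oligomers near 1.2 MDa. Brain lipids provide a second, empirical route. Two variables require four samples, comprising each pool with and without Folch fraction I dissolved in 1% dodecyl maltoside.

She should incubate the components at about 17 µM each for 30 minutes on ice, centrifuge, and run Superose 6, with 0.01% detergent for micelle samples. Either change should send both proteins into the void, apparently above 5 MDa, and both changes should send most. Single-protein lipid controls reveal unrelated shifts. The mechanism remains tentative, but predicts that dimerization-deficient gephyrin will fail throughout.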